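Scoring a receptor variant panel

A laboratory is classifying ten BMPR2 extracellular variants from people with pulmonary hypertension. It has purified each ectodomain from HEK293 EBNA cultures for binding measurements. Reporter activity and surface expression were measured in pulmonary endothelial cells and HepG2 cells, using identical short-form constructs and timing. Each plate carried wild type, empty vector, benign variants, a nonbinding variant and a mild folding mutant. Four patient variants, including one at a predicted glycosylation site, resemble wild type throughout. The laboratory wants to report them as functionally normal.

A normal result needs further confirmation when it comes only from a protein-production line. Limited evidence shows that such cells can give a defective receptor normal signalling and surface expression, possibly by folding it better than other cells do. Here, however, the production line only supplied purified protein. Function was measured in a disease-relevant host and an unrelated liver-derived line, so the existing data can be scored in the ordinary way.

1. Confirm that wild type signals clearly above empty vector in each host, with serum-starved cells and a DNA dose below saturation. Some activity in unstimulated wells is expected from the short form, probably because of residual serum or cell-derived BMPs.

2. Divide each reporter reading by its transfection-control reading.

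3. Calculate activity within each host as (variant − empty vector)/(wild type − empty vector). This places empty vector at zero and wild type at one.

4. Set each host's thresholds from its own benign and pathogenic controls. As part of routine quality control, check that both the nonbinding variant and the mild folding mutant score as impaired.

5. Classify variants that pass in both hosts as functionally normal, and those that fail in both as damaging. Report split or borderline results as host-dependent or indeterminate.

6. Use the binding and surface measurements to help explain any failures. If the hosts disagree about a variant, compare its surface-to-total ratio and glycan maturation between them.

Provided the four variants fall within the benign ranges, report them as functionally normal, naming the cells and construct used. This includes the glycosylation-site variant, whose position raised a question that the two hosts have already addressed. No additional cell line is needed. The short construct cannot assess substitutions in the cytoplasmic tail, but all ten of these lie in the extracellular domain.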